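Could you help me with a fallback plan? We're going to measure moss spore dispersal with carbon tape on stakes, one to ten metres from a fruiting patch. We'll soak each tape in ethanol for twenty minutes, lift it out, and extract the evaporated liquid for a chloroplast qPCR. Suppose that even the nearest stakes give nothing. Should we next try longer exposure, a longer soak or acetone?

All three options still depend on getting the catch away from the trap before extraction. If a preparation loses nearly everything, feeding it more material may just produce another zero. In your case, the loss would lie between tape and residue, and you could spend the season concluding that the spores hardly travel.

I can only suspect this for moss. For fungal spores on adhesive PCR film, though, either solvent can leave no qPCR signal, and extending the soak to two hours is no cure. Why remains unknown. Beating the film itself gives roughly the yield of directly pipetted spores, as long as the glue survives.

I would therefore change both the method and the tape, because carbon tape sheds clumps of adhesive when beaten and can also give nothing. Dry known moss spore loads overnight onto 3 × 1 cm pieces of Microseal 'B'. Beat them, loosely folded, in PowerSoil Pro tubes with 800 µL of lysis buffer, beside equal loads without film. Divide film copies by no-film copies, and put that film on your stakes if the ratio is near one.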